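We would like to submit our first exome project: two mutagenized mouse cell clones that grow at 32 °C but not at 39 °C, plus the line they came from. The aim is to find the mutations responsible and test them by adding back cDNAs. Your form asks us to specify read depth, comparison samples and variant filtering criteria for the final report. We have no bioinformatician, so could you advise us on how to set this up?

We suggest sequencing all three lines together at 100× mean on-target depth, with analysis included in your order. You can enter the following on the form:

1. For depth, request mouse exome capture with paired 150-base reads and at least 90% of targets covered at 30×.
2. For comparison, call each clone against the parent, using GRCm39 as the reference. This removes strain differences and existing mutations.
3. For quality, require at least 20 reads in both clone and parent, five supporting the variant in the clone, and essentially none in the parent. Keep allele fractions of 20% or more, since cell lines are often aneuploid.
4. For effect, retain missense, nonsense, splice-site and indel variants. Rank homozygous or hemizygous changes and genes with two hits first. Favor conserved missense changes in essential genes, which may make a protein heat-labile, but also truncations and damaging missense changes regardless of essentiality, since a gene may be needed only at high temperature. Keep heterozygous variants as a second tier.
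5. For the report, request a ranked spreadsheet with gene functions, copy number calls, poorly covered exons, and the FASTQ, BAM and unfiltered VCF files.

Send about 1 µg of DNA per line, grown at 32 °C, using the parental passage closest to mutagenesis. Include the mutagen, strain and whether the clones could be siblings.

To shorten the list, stain DNA, tubulin and actin after a day at each temperature and start with genes involved in the process that fails. Confirm leading candidates by Sanger sequencing, then test wild-type cDNAs at 39 °C alongside empty vector. If none rescues, RNA sequencing can reveal missed splicing or expression defects.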